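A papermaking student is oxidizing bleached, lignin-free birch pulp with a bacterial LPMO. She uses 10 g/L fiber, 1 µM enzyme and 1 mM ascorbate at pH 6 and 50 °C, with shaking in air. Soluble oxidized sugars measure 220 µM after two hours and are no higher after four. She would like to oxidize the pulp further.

**1. Does the plateau show that she needs more ascorbate?**

No. One cleavage takes roughly one ascorbate, and 220 µM divided by 1,000 µM is only 0.22. Fiber-bound products and side reactions account for an unknown further share, but the enzyme may well have stopped working while reductant remained.

**2. Why not add both enzyme and ascorbate to be safe?**

Where reductant remains, that pairing can yield less than enzyme alone. The likely reason is that surplus ascorbate produces extra hydrogen peroxide, which inactivates the fresh LPMO. This explanation is inferred, and the evidence comes from microcrystalline cellulose, so she should check her own pulp.

**3. How should she decide what to add?**

She should distribute the stalled pulp among five tubes: no addition, enzyme, ascorbate, enzyme with ascorbate, and pulp with ascorbate, all at the initial doses. After about 20 hours, she filters, digests the filtrates with endoglucanase and measures oxidized dimers and trimers, adjusting for added volume. Recovery with enzyme alone, but none without enzyme, identifies inactivation. She then supplies only enzyme, unless including ascorbate gave more.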